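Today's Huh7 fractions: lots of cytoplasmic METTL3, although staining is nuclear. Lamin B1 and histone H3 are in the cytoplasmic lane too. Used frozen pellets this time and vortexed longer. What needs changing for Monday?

Go back to fresh cells and drop the vortexing. Lamin B1 and H3 in the cytoplasmic lane mean that nuclear material got in, so today's blot can't tell you where METTL3 was. Freezing and thawing probably damaged the nuclei, and the extra vortexing broke them further.

On Monday, scrape a 10 cm dish at 70 to 80% confluence into cold PBS and pellet at 300 g. Resuspend gently in about 400 µL of 10 mM HEPES pH 7.9, 10 mM KCl and 1.5 mM magnesium chloride with protease inhibitors. Swell on ice for 10 to 15 minutes, add NP-40 to 0.1%, invert a few times and leave for about 2 minutes. Check a drop with trypan blue, looking for round, intact blue nuclei and few unlysed cells. If many cells remain intact, try 0.2% detergent.

Spin at 700 g for 5 minutes at 4°C. Pellet carryover is the other likely contributor, so take only the top three quarters of the supernatant and clear it again in a fresh tube. Wash the nuclei once or twice in detergent-free buffer, then lyse them in SDS buffer and sonicate. Once separated, the fractions can safely be frozen.

Load equal cell equivalents alongside whole-cell lysate, and probe for lamin B1, H3 and tubulin or GAPDH. Add a soluble nucleoplasmic marker if you have one, since METTL3 can leak from nuclei that still retain lamins and histones. A leftover frozen pellet processed gently in parallel will show whether freezing alone was responsible.

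If nuclear markers still appear in the cytoplasm, switch to digitonin on adherent cells, starting around 40 µg/mL for 5 to 10 minutes on ice, which largely spares the nuclear envelope. With clean fractions, I'd expect METTL3 to be mostly nuclear, matching your staining. If plenty remains cytoplasmic and you stained with Abcam ab195352, try Proteintech 15073-1-AP with a knockdown control, since ab195352 can miss that pool in immunofluorescence despite detecting it on blots.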